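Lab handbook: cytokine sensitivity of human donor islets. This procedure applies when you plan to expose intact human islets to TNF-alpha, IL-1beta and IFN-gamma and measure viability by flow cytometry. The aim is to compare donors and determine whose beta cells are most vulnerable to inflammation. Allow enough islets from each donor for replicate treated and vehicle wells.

Total death cannot answer this question. In cultured male C57BL/6 mouse islets, 40 hours of these cytokines can kill about half the cells, including non-beta cells. The split in human islets needs its own measurement.

1. Match islet number and size between wells, because survival is calculated against vehicle.
2. Disperse islets after treatment and include shed cells, so detached cells are counted.
3. Apply a fixable viability dye, then fix, permeabilise and stain for C-peptide, because donor islets carry no reporter. Check that treatment leaves the positive population distinguishable.
4. Run heat-killed cells to verify the dead gate, and add counting beads to reveal uneven recovery.
5. Count living beta and living non-beta cells separately. This matters most, since either population can drive total death. Leave dead cells unclassified, as they may lose their markers.
6. Divide each bead-corrected living count by the same donor's vehicle count, because donors differ in cell composition.

Rank donors by beta-cell survival. If both populations fall, report general islet injury and give both values.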